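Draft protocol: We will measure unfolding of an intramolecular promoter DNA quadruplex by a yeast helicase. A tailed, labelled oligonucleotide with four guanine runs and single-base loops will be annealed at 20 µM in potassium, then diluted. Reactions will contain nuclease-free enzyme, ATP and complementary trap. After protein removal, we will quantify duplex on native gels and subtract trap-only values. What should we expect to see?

Comments: Degradation is the obvious fear, but your enzyme is nuclease-free. I am more concerned that everything arriving in one pool is attributed to one process. If another process feeds that pool, and is missing from the blank, the estimate comes out high. Cells entering mitosis offer an example: their mass gain can overstate biosynthesis because swelling contributes too, possibly through ion uptake.

Your concentrated annealing mixture may contain intermolecular quadruplexes, which would give the same duplex as the intended fold. Expect duplex to rise if the enzyme opens either. With RNA, the intermolecular form can account for all the product while the intramolecular form stays folded. For your DNA and enzyme this is only a suspicion, but it could make a resistant fold look susceptible. These steps should settle it.

1. Assign bands using folded DNA alone, a duplex marker and DNA annealed in lithium, where any slow intermolecular band should weaken.
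2. Express every species as a fraction of its whole lane, including time zero and controls.
3. Calculate unfolding from the intramolecular fraction, m, as 1 − m(t)/m(0).
4. Test across replicates whether m falls further with helicase than with trap alone. If it stays level, report no detectable intramolecular unfolding.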